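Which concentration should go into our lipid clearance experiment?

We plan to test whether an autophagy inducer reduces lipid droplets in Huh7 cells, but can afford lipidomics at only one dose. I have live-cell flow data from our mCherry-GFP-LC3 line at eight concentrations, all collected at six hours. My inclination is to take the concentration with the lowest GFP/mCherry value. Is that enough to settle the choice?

Best answer: Both colours of this reporter are lost in lysosomes: acid quenches GFP, and mCherry is then degraded. Within six hours, the two losses can be almost equal. A dose that drives efficient degradation may therefore barely shift your ratio, while one that delivers material without digesting more of it can look best. For a clearance experiment, that could be an expensive mistake.

Rerun the series beside Huh7 cells expressing mCherry-GFP without LC3. Express each channel's median as a fraction of its same-plate vehicle value. Divide the fraction for the LC3 cells by the matching fraction for the control cells, and call this R. Nonspecific shifts of several percent matter when the true effect may be only a fifth of the signal.

Now plot 1 − R(GFP), for autolysosome formation, and 1 − R(mCherry), for degradation, against concentration. Among doses where both clear vehicle variation over at least three independent runs, favour the strongest degradation.

This behaviour is not seen consistently between labs. Check that your red signal really falls, and confirm the chosen dose by LC3 immunoblotting with and without bafilomycin before booking lipidomics.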